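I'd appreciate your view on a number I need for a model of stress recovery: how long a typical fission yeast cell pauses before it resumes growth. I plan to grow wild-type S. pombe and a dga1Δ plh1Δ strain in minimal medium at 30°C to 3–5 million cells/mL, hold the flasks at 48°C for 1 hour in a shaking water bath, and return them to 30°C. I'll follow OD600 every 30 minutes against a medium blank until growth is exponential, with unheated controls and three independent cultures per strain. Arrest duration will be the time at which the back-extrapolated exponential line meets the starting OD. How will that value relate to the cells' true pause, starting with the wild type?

OD600 measures light scattering, and heat-killed yeast keep their walls and go on scattering. Back-extrapolating to the starting OD therefore gives the cells' pause only if nearly all the starting biomass resumes growth. If just a fraction f does, the survivors must first multiply enough to replace the rest, so the apparent arrest is roughly their true pause plus the doubling time multiplied by log2(1/f).

That extra term would be small after a mild shock near 40°C, which S. pombe largely survives. An hour at 48°C is a killing treatment for exponentially growing cells that have not been preconditioned. I would expect most to die, possibly leaving well under 1%, although the exact fraction depends on the medium and how quickly the flasks warm. With a doubling time of roughly 3 hours, 10% survival adds about 10 hours, 1% adds 20 hours and 0.1% adds 30 hours, even if the survivors never pause.

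Your wild-type value will therefore greatly overestimate the survivors' pause, and the typical cell will probably never resume growth. Unheated controls and replicate cultures will not correct this.

The mutant has the same problem, and it need not cancel in the comparison. If losing triacylglycerol synthesis merely halved survival, that would look like about 3 hours of extra arrest with no change in the real pause.

For a model of reversible arrest, use a milder shock, such as 40°C for an hour, and confirm high survival in both strains by plating before and after heating. If you need 48°C, follow individual cells by time-lapse microscopy and measure survival by colony counts, then enter the surviving fraction and the survivors' pause as separate parameters.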